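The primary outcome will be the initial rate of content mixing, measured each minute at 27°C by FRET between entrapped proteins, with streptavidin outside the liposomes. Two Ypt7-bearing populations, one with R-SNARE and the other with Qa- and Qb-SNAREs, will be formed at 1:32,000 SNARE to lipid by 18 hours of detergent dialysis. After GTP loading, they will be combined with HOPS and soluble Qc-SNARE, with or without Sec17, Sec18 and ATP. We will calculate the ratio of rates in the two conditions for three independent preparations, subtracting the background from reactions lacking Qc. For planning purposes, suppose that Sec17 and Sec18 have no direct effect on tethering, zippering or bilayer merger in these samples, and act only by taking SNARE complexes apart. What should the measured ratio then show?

The familiar stimulation by Sec17 and Sec18 comes from vacuoles and from liposomes carrying all four SNAREs. Those membranes start with cis complexes, which must be taken apart before trans pairing can occur. Your preparation lacks that property: R is on one population, Qa and Qb are on the other, and Qc arrives only at the assay. No complete four-SNARE complex can form during dialysis.

I did consider whether 18 hours of dialysis could trap Qa and Qb in nonproductive assemblies that Sec18 then rescues. To double the rate that way, roughly half of the usable SNAREs would need to be trapped if rate scales linearly, or somewhat fewer if it is cooperative, and the assemblies would have to be Sec18 substrates. That concern comes mainly from neuronal syntaxin and SNAP-25, which supply three kinds of helix and readily form stable dead-end bundles. Your Qa and Qb lack the Qc helix and are very dilute, at roughly three copies each per 100 nm liposome. HOPS also templates productive assembly. Some misassociation is possible, but a large rescuable pool is unlikely.

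Recycling is the other route to stimulation. With so few SNAREs, releasing them from post-fusion cis complexes could support further rounds and raise the later signal. It requires fusion to have happened first, however, so it should contribute little to a slope taken from the earliest linear points. Meanwhile, any disassembly of trans complexes would slow fusion, although HOPS should limit that.

On your supposition, the background-subtracted ratio of initial rates, with Sec17, Sec18 and ATP over without, should be about 1, or somewhat below 1 if trans complexes are dismantled. A ratio clearly above 1 from the outset would argue against disassembly being their only role.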